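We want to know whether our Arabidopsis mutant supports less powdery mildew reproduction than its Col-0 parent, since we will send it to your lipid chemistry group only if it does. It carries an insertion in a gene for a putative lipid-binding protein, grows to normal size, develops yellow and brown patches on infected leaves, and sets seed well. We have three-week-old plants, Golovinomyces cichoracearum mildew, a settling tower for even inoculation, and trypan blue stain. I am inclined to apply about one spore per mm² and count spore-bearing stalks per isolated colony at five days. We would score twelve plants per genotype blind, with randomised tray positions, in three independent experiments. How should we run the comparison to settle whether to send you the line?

The yellow and brown patches catch my attention because they appear on infected leaves of an otherwise healthy plant. They suggest that the leaf responds to mildew by yellowing and dying. Powdery mildew needs living cells, so that response could reduce reproduction. But would it have started under the proposed conditions?

At five days, a colony has only recently begun making stalks. If the tissue fails later, mutant and parent could look identical at scoring, then diverge as Col-0 keeps producing spores. Density could matter too. At one spore per mm², each young colony feeds on relatively few cells, whereas a heavy inoculum stresses much of the leaf and lets defence signals accumulate. If the patches need that burden, sparse colonies may never trigger them in time. Counting isolated colonies early could therefore give a precise negative result for a resistant line.

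Could the patches instead mean that the mutant supports more fungus or is simply sickly? Normal size and seed set argue against general weakness. Greater susceptibility remains possible, so symptoms alone cannot settle this. I need spore output, which also remains countable after crowded colonies merge. Dying tissue loses water, so dividing by fresh weight would inflate the mutant's value. With similarly sized plants, spores per plant avoids that.

Is uneven inoculation or scoring noise a serious concern? The settling tower, randomisation, blinding and three experiments handle those well, with plants as the units within each experiment. More replication would not recover an effect that has yet to begin.

I see a substantial risk of a false negative, though I cannot be sure what triggers the patches. Keep your replication and blinding, but make two changes: inoculate heavily enough to produce the patches, and count spores washed from each plant at about ten days. Send the line if it consistently yields fewer spores than Col-0 in that comparison.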